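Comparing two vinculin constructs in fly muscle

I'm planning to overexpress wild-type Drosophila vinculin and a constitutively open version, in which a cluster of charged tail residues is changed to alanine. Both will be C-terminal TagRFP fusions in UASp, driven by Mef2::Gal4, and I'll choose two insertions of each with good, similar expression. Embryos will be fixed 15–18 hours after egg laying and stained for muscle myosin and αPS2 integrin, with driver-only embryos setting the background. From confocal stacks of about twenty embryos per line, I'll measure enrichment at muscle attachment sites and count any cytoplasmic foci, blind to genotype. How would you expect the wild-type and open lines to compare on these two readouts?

Both proteins should concentrate with αPS2 at muscle attachment sites, where talin under tension exposes vinculin-binding sites. Elsewhere, wild-type vinculin stays closed, so the excess should be diffuse. The open form can bind talin without tension and should assemble with it into cytoplasmic foci, probably with little or no integrin.

Overexpressed TagRFP fusions can sometimes form puncta of their own, which could be mistaken for these complexes. To create a false difference, though, the open lines would need to carry much more fusion protein. Your constructs share the tag, its position and the driver, and you are matching expression across two insertions each. Any puncta due to the tag should therefore be a background common to both.

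The expectation holds. Wild-type lines should show clear attachment-site enrichment, diffuse cytoplasm and few or no foci. Open lines should show many more foci, along with strong attachment-site signal. Their enrichment over diffuse cytoplasm may be higher, but the foci also take up protein, so the foci count should separate the constructs most clearly.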